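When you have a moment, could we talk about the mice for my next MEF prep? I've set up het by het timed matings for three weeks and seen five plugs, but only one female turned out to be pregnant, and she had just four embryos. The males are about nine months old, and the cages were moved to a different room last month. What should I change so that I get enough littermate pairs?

Replace the males first, since their age is my main suspect, with the move probably contributing.

1. Use males aged 10 to 16 weeks, housed singly for a week, and females aged 8 to 12 weeks. Older females have smaller litters.
2. Have the facility check the light cycle, noise and vibration, and add nesting material.
3. Give females soiled male bedding three days before pairing, and choose those in estrus.
4. Weigh at plugging. A gain of 2 g or more by E10.5 usually means pregnancy.
5. Set up eight to ten females, aiming for three litters. At seven embryos each, expect about five knockouts and five wild types.

If young pairs also fail, request another room. If litters stay small, count resorptions and genotype earlier to check for embryonic lethality.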